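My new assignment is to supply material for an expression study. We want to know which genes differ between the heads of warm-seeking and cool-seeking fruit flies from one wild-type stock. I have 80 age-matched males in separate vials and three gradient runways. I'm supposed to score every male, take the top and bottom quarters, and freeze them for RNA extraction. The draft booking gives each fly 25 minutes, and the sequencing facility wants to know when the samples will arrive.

Everything downstream depends on my ranking. At 25 minutes plus handling, three runways need about twelve hours. Preference drifts upward through the light phase, so my warm quarter would be enriched for evening flies. If I froze them as I went, daily expression rhythms could masquerade as preference genes.

I don't need that wait, which was meant for groups. One male alone settles within about three minutes, and a single untracked reading then is about as informative as one at twenty. At four minutes per cycle, my capacity is 3 × 120/4 = 90 flies in two hours.

So I'll equilibrate the runways to 18–30°C and randomize the order. In mid-afternoon, each male gets three quiet minutes and one reading where he rests, followed by a gradient check. I'll repeat the next afternoon, confirm that individual choices agree, rank the averages and freeze both extremes together.

The timing isn't widely verified, so before paying for sequencing I'll compare spare males at 3, 10 and 20 minutes and look for drift big enough to matter.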